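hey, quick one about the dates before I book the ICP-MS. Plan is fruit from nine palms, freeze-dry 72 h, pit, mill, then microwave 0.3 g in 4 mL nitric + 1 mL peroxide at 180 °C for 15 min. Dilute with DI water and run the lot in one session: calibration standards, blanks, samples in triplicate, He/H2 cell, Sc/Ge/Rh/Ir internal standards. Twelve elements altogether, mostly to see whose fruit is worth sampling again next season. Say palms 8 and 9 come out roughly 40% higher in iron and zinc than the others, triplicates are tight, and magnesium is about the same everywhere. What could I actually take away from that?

An iron or zinc atom in a date stays put during freeze-drying, dissolves during the hot acid digestion, and remains stable in dilute nitric acid while waiting in the autosampler. Sugary flesh may retain some water, but that would shift magnesium per gram by the same proportion, and magnesium is level.

On reaching the plasma, an atom from a late sample could meet cones coated by earlier digests and be counted with a different efficiency. That deserves thought if palms 8 and 9 run last. However, it travels alongside scandium and germanium, which bracket iron and zinc in mass and experience nearly the same conditions at the same moment. Ratioing to them removes most drift, typically leaving roughly 5 to 10% or less. A false result would need a 40% error to survive correction for both elements while sparing magnesium, which is unlikely. Mixing the run order and repeating a check standard would document this at little cost.

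Earlier, in the mill, the atom could be joined by metal from the equipment. Tight triplicates from one powder would not reveal that. However, stainless steel adds iron with chromium and nickel, and very little zinc, and there is no evident reason for it to affect only two palms. It is a poor explanation for both elements rising together.

The reasonable takeaway is that the sampled fruit from palms 8 and 9 really contains about 40% more iron and zinc per dry weight, so both are worth sampling next season alongside a couple of the others at matching ripeness. The result would not establish whether genetics, soil, irrigation or maturity is responsible, or whether the advantage persists between years. For this screening purpose, the session can be booked as planned.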